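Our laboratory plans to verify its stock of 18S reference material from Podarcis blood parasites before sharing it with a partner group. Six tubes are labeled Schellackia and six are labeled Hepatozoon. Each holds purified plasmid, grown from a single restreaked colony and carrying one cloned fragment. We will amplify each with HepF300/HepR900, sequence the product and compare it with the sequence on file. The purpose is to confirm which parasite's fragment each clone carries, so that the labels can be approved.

Each clone will be identified from its trace in the usual way. A clean Schellackia read needs further work when the template is DNA from a lizard, because limited evidence from Podarcis shows that Hepatozoon in the same animal can go unseen. Those extracts are scored as undetermined for Hepatozoon and retested by melt-curve qPCR.

Our templates are clonal plasmids with one insert each. Whatever else infected the original lizard, cloning has already isolated a single fragment, so there is no co-infection for the trace to conceal. No melt-curve retest is needed.

We will amplify the twelve plasmids alongside a no-template control, check for a band of the expected size and sequence both strands. After trimming and assembling the reads, we will align each consensus to its filed sequence and inspect any mismatch in the chromatogram. Poor reads will be repeated.

A tube whose sequence disagrees with its record will be withheld and prepared again from the archived clone. A tube whose sequence agrees will be approved and shipped under its present label.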